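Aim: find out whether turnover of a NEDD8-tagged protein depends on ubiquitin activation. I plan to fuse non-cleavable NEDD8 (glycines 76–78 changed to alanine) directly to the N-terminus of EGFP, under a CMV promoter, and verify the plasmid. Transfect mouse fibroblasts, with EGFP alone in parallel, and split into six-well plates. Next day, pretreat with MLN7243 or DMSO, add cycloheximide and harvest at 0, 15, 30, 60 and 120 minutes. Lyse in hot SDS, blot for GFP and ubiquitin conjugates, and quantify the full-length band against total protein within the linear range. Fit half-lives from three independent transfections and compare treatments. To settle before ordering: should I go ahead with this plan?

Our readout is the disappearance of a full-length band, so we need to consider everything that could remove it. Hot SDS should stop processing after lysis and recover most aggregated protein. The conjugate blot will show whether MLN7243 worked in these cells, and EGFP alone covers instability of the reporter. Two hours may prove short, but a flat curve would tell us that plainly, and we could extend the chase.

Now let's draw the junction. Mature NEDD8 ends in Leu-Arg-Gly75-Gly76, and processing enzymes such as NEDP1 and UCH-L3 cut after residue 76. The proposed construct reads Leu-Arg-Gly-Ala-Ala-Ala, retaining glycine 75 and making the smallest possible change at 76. Could enough cleavage remain to pass for turnover? These enzymes strongly favour a glycine pair, and the three substitutions leave none at the junction, so most processing should be blocked. Any released EGFP would run near 28 kDa, well apart from the fusion near 36 kDa. Because free EGFP is stable, extensive clipping would leave a prominent lower band on the blot we already plan to run.

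Does joining the domains without a spacer matter? A tight junction can interfere with a fluorescent protein's folding or maturation. That becomes serious when brightness stands in for protein amount, as in flow cytometry, because a dim fusion can accumulate with little change in signal. Here we denature the samples in hot SDS and measure the full-length band with an antibody, which detects the protein whether or not it ever fluoresced. Both treatment arms also carry the same construct.

Finally, MLN7243 pretreatment may raise the starting amount, but fitting each curve from its own time zero, within the linear range, handles that. I would order the direct fusion as designed and go ahead with the chase as planned.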